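A bright rim around a dark core is how a stained bacterial cluster from a water pipe can look under a confocal microscope. The dye probably penetrates poorly, so biomass is undercounted. Any reagent applied from outside can similarly miss what is sheltered within.

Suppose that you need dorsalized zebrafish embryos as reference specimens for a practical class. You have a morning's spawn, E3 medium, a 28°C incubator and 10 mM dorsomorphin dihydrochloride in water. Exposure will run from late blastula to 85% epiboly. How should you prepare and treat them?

These cells are sheltered too, so they may receive less than you add. The drug corresponds to the dye, and the chorion to the cluster's outer layers. Your specimens could end up looking nearly normal.

Stronger staining is worth trying on biofilms, but extra inhibitor risks off-target effects. Remove the chorion instead. Leaving it on greatly reduces this salt's effect, according to one laboratory, probably by hindering access.

1. At about 3 hours, treat all embryos with 0.5 mg/mL pronase until the first chorions collapse.
2. Wash three times in E3 and keep submerged on thin 1% agarose.
3. At 4–4.3 hours, give 10 μM drug, or water for controls, and incubate in darkness.
4. Fix at 85% epiboly in 4% paraformaldehyde, expecting moderate dorsalization.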